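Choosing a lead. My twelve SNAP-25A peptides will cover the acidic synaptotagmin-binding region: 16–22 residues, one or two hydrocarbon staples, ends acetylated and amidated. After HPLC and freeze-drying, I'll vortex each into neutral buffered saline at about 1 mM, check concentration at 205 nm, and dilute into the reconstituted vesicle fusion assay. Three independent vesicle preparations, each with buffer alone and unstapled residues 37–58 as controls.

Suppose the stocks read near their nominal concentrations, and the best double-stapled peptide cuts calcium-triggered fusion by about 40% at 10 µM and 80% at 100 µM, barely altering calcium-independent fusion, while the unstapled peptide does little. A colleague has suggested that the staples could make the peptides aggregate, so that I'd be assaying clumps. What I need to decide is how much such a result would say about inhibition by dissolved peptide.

What would I see if dissolved peptide did nothing and clumps caused the effect? The assay responds to vesicles fusing, so clumps that coated, bridged or disrupted them should also disturb calcium-independent fusion. Scattering or quenching should likewise affect both signals. Instead, I lose mainly the calcium-triggered component, as expected from competition for synaptotagmin.

Two staples do add hydrophobic surface, and the unstapled control cannot account for that. However, these short, acidic peptides should repel one another at neutral pH. Near-nominal readings at 205 nm argue against substantial precipitation at 1 mM, although small suspended assemblies would still absorb. To explain my result, those assemblies would have to survive a hundredfold dilution to 10 µM and selectively inhibit triggered fusion. That seems unlikely, and the rise from 40% to 80% is compatible with ordinary saturable binding.

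I would take the result as good evidence of inhibition by dissolved peptide, with half-maximal inhibition at roughly 10–20 µM, and advance this candidate as my lead. It doesn't prove that every molecule is monomeric. Spinning the stock hard and rereading the supernatant would cheaply address my colleague's clumps, and I expect the peptide to stay in solution.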